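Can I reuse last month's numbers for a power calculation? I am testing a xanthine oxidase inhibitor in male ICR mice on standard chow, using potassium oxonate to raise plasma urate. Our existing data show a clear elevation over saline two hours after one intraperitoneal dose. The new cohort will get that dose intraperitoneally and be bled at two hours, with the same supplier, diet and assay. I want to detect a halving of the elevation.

Yes, use them. Predictions go wrong when injection results are carried over to oral dosing. In chow-fed ICR mice, gavaging 1.5 g/kg twice daily for up to three days can leave four-hour urate close to control, and added inosine takes it to only about 120 µM. Yet 250 mg/kg orally each day for a week can raise it in Kunming mice, with injured kidneys. A switch to gavage would therefore need a pilot of regimen and timing.

Your new cohort is injected exactly as the previous one was, so you already have matching data and can do the ordinary calculation.

Let d be half the difference between your oxonate and saline means, and let s be the standard deviation in the oxonate group. For 80% power at a two-sided 5% level, you need approximately n = 16s²/d² mice per group. Use t-based software if that number is small. Oxonate responses vary between laboratories, so keep your usual saline and oxonate-only controls to confirm the elevation, and go ahead.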